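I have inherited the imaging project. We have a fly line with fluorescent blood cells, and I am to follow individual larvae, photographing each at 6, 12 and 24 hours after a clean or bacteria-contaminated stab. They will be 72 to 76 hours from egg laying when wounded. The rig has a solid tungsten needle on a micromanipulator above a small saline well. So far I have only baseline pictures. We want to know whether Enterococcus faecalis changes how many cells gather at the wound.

I should replace the saline with mineral oil and do the stabbing there. The manipulator controls where the needle goes, but the animal is still pressurized. In saline, gut and fat body would regularly push out through the hole, however steady the stroke. I would lose larvae partway through their series, and in others I would be counting cells around displaced organs.

Here is my order of work.

1. I will put about eight layers of parafilm under the needle and add 50 µL of oil.
2. For infection, I will rinse larvae and dip them briefly in E. faecalis at OD600 10 in PBS. The bacteria left on the skin can still infect under oil.
3. Dipped larvae go into their pool, while sterile-wound and unwounded larvae go straight into clean ones.
4. I will advance a tip of roughly 1 µm into the flank at abdominal segment 7 or 8, keeping that spot submerged.
5. Every animal, wounded or not, then spends ten minutes on ice, still in oil. Chilling probably quiets contractions while sealing starts.
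6. Each goes to its own vial of fresh food, unless tissue is sticking out, in which case I discard it. A wounded larva enters the imaging series only if its puncture has a melanized clot.

I need both controls at all three sessions because a clean wound also triggers immune signaling. In parallel larvae, I will check infection by measuring 16S rRNA against a host reference transcript, using uninfected siblings to show the background from gut flora.

The case for oil comes from bench experience without measured rates, and its mechanism is untested. Before booking the microscope, I will wound a practice batch, score extrusion after the ice and count survivors a day later. If organs often emerge, I will look at oil coverage first and needle travel second.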